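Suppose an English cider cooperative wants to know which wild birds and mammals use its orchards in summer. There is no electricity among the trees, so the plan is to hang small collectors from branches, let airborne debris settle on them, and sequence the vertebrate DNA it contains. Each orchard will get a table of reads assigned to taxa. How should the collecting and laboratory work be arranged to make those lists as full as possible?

Work backwards from a name in the table. That animal's DNA had to land on a collector, come through extraction and amplify. Its chance of detection is therefore roughly

p = P(capture) × P(recovery, given capture) × P(amplification and identification, given recovery).

Choosing a sticky surface considers only the first factor, when the product is what counts. Collector and kit must be chosen together.

For two-day winter exposures in a Queensland urban wetland, dry cotton gauze with DNeasy Blood & Tissue yields about double the taxa of smaller, differently mounted paraffin gauze with its best kit, Zymo Quick-DNA. Put both through Zymo and little of the difference remains. Which factor is responsible is unsettled: cotton's size and mount might improve capture, or paraffin might hinder the laboratory steps. In a summer orchard, treat this pairing as a starting point to verify.

1. Fix sterile, dry 7.5 × 7.5 cm cotton gauzes to steel rings and hang them for two days.
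2. Use more than twelve per orchard if you can. With n independent collectors, the chance of detection is 1 − (1 − p)ⁿ, which climbs slowly for animals that leave little DNA.
3. Extract each entire gauze with Blood & Tissue, lysing for an hour. Elute twice with 50 µL, waiting five minutes before the first spin.
4. Amplify with Mamm02 plus a human blocker and, separately, with V12S-U. Expect either alone to lose about a third of the joint list.
5. Run 40 cycles, pool triplicate reactions, sequence, and merge the taxa for each orchard.

These times, volumes and PCR settings are serviceable, though not proven best, and some wildlife will still escape detection.

Because habitat and season differ here, hang any rival collector beside cotton in one orchard first and compare wild taxa at equal effort. Unless that pilot favours the rival, survey the orchards with cotton and Blood & Tissue.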